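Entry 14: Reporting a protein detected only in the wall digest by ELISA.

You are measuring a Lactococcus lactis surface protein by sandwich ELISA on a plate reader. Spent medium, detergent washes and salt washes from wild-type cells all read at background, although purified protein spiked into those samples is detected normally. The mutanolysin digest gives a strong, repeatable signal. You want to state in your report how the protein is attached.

These readings establish tight wall association. Digestion also liberates trapped proteins and non-covalently bound ones that survive washing, so even cells without sortases can give this profile. How often that happens is unknown, so check your own target.

1. Grow the wild type alongside a sorting-motif mutant or a strain lacking every sortase. This comparison matters most. Removing only the housekeeping sortase may leave a pilus sortase working. Include a target deletion to verify antibody specificity.
2. Save the medium and divide each strain's cells into four aliquots. Treat one with 0.5% SDS at 25 °C for 90 minutes, one with 1 M LiCl at 42 °C for one hour, one with buffer alone, and one with mutanolysin in 0.5 M sucrose with protease inhibitors. Keep both washes, since they extract different proteins.
3. Assay equal cell equivalents, calculated as optical density multiplied by culture volume. Dilute away detergent and salt interference, and confirm that the washes remove a known non-covalently bound protein.
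4. Compare the strains in every fraction. Movement into the mutant's medium or washes supports sortase-dependent or motif-dependent anchoring, even when its digest still reads high.
5. If the profiles match, fractionation cannot decide the matter. Test whether the protein stays with purified walls after boiling in SDS, or identify the peptidoglycan-linked peptide by mass spectrometry. Only chemical analysis shows the bond directly.

Until you have this evidence, report tight wall association that is consistent with sortase anchoring, and state that strong non-covalent binding remains possible. The caution applies to protein that resists extraction. Any protein that a mild wash removes from intact cells can reasonably be reported as not covalently bound to the wall.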